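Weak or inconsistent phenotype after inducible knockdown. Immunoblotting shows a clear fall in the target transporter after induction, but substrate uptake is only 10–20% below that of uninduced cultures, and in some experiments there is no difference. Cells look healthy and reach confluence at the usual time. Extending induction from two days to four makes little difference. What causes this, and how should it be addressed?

Most likely, enough transporter remains to carry the flux, or the assay is measuring something other than its initial rate. Since longer induction changes little, slow protein turnover is unlikely. Check these in order:

1. Uptake has passed its linear phase. Near equilibrium, cells with fewer transporters catch up. Sample from 15 seconds to 10 minutes, stop with ice-cold washes, and use an early linear point, normalised to protein.
2. Other routes dominate. Subtract uptake with excess unlabelled substrate to remove nonsaturable background, use substrate below the target's Km, and inhibit related transporters where possible.
3. Residual protein is sufficient. Quantify the blot against a dilution series and check surface protein by biotinylation, since that pool may be spared. If over about 20% remains, try a stronger hairpin or guide, or sort for responders.
4. The uninduced control is already depleted. Compare it with parental cells and use tetracycline-free serum if the system is Tet-regulated.

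The quickest test is one time course comparing parental, uninduced and induced cells at matched density, with and without a selective inhibitor, if available. Curves that separate only early implicate timing. Substantial inhibitor-sensitive uptake after induction indicates residual transporter, while little inhibition even in parental cells indicates another route.

If it remains ambiguous, make a knockout with a rescue control. Unchanged initial rates would then mean the target is dispensable for uptake under these conditions.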